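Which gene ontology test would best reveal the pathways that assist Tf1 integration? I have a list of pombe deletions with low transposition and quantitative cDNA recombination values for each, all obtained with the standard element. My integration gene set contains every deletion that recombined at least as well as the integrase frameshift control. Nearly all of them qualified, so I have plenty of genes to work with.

Filtering against the frameshift is the usual approach, but it admits earlier defects, so any enrichment could reflect expression or nuclear import. Your deletions encode integrase, which stimulates recombination even when inactive. Lacking it, the frameshift sits about a third too low.

Rebuild the set first. Assay several catalytically dead integrase mutants with normal protein levels, using your reporter. Average their recombination, expecting roughly two-thirds of wild type, and place the cutoff just below, allowing for replicate scatter. Run enrichment on deletions that pass and retain over half their normal Gag and integrase.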